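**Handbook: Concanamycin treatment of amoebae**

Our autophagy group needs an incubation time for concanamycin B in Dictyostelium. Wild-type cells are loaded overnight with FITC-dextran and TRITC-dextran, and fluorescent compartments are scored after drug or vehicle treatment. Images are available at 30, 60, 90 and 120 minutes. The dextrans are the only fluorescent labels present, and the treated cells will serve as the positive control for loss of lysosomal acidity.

Choose a time that gives a strong response in healthy wild-type cells. That rule is unsafe when extra GFP-Atg8 puncta are read as autophagic flux, because a drug can also produce nonautophagic puncta. Such assays need an autophagy-null strain to cap the exposure. These cells carry no Atg8 reporter, and the readout is neutralization itself, so that strain would add nothing.

1. Check that all samples had the same loading, washing and chase. Recently swallowed dextran may not have reached an acidic compartment, so uneven handling can change the color.

2. Confirm that the images share acquisition settings and contain no saturated compartments. Ratios are comparable only when both channels are recorded consistently.

3. Outline compartments in the TRITC channel. TRITC stays bright in acid, so it reveals them whether or not the drug has worked.

4. Subtract background and divide FITC intensity by TRITC intensity. Acid quenches FITC, so neutralization raises this ratio and makes compartments look yellow in the overlay.

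5. Average within each cell, then compare drug with vehicle at the same time point. Some compartments neutralize naturally as they mature, and the vehicle sample accounts for them.

6. Inspect cell shape and viability, and reject times when cells are dying or have lost most of their label. Damaged or dim cells make an unreliable reference.

7. Select the earliest time at which the ratio is near its plateau and the cells remain healthy. A strong, stable response is what a positive control needs. If the ratio is still rising at 120 minutes, extend the series or accept a clearly separated response.

8. Repeat the chosen treatment on independent days, and record the dose, drug lot, medium and time. Once it reproduces, use it routinely, and recheck it when the stock or medium changes.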